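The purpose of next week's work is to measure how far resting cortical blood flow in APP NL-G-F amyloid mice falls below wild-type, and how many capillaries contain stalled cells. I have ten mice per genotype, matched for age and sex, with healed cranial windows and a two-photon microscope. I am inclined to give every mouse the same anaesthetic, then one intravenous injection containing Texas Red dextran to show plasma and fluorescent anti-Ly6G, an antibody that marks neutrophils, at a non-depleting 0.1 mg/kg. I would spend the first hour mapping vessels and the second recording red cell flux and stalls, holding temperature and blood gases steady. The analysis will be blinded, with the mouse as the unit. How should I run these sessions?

Neutrophils lodging in capillaries are a major cause of stalls in amyloid mouse models, so the antibody binds the very cells whose behaviour is being measured. Anti-Ly6G can reduce their adhesion, and at higher doses it releases stalls and raises flow within minutes, before depletion occurs. A non-depleting dose is therefore not necessarily inert.

Is 0.1 mg/kg too little to matter? A 30 gram mouse receives 3 micrograms, which at 150 kilodaltons is about ten trillion molecules. With a few million circulating neutrophils, that is millions of antibodies per cell. In roughly two millilitres of blood it gives about 10 nanomolar, plausibly enough to occupy much of the Ly6G. The mapping hour would then give it time to act before any recording. Identical dosing would not cancel the effect, because amyloid mice may have more stalls to release. Their flow could move towards wild-type, making a real deficit look small or absent, though labs report mixed results on whether this dose raises flow.

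Anaesthesia also changes flow, and the genotypes might respond somewhat differently. But using one agent with steady temperature and blood gases controls the main routes to a spurious difference, and the result still stands as a comparison under that anaesthetic. Window inflammation could create stalls too, though healed windows in both groups make that unlikely to explain a gap.

Dextran is a standard tracer with little effect on flow at imaging doses. More usefully, it shows blood cells as dark shadows against bright plasma, so both flux and stalls can be scored without the antibody, which is needed only to identify the cells.

I would split the injection. Give dextran alone, map the vessels, and record all the flux and stall data for the genotype comparison. Only then inject anti-Ly6G and image promptly, treating the neutrophil share of stalls as a possible underestimate. I am unsure how strongly this dose would release stalls, but the risk falls directly on the main measurement, and changing the order costs very little.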